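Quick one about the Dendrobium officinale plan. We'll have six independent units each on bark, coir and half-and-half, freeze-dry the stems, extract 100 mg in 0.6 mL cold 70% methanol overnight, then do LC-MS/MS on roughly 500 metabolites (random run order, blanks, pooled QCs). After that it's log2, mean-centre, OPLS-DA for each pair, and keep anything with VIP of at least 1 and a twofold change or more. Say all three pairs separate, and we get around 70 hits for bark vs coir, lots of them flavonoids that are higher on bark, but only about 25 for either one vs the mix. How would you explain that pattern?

Cold aqueous methanol extraction is usually worked out on leaves and similar soft tissues. It assumes that the powder disperses, releases its small molecules and provides a comparable dry-weight basis. Dendrobium stems are unusually rich in mucilaginous glucomannan, which could trap extract at only 6 mL per gram. However, glucomannan is largely insoluble in 70% methanol, so serious gelling is unlikely, and similar losses across groups would cancel.

Polysaccharide could also dilute other metabolites per milligram. Yet even a shift from 30% to 50% of dry mass would give only about 1.4-fold, and would move most metabolites together. That could tip borderline hits but hardly create a selective twofold flavonoid increase.

OPLS-DA can separate even noise with 500 variables and twelve samples, so the separation means little without permutation testing. The fold changes are more informative.

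The likeliest explanation is a graded substrate response, with the mix intermediate. A flavonoid at 3 on bark, 1.7 on the mix and 1 on coir passes the twofold cutoff only between the extremes, so 70 versus 25 hits is unsurprising. Bark may favour flavonoid accumulation through lower water or nitrogen availability, although this design cannot identify the cause. Plotting the 70 hits across all three groups should show the mix mostly in between.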